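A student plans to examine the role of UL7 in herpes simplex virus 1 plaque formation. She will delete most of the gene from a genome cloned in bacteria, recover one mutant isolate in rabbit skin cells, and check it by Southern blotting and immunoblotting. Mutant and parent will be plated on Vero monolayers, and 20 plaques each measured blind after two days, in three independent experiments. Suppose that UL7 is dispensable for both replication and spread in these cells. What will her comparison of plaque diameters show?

Plaque diameter reflects repeated rounds of replication and spread. An HSV-1 cycle takes roughly 12–18 hours, so two days allows about three rounds and gives plaques a few hundred micrometres to a millimetre across. Well-separated plaques under an overlay will not run out of cells, so the assay should neither saturate nor hide a sizeable defect.

The main concern is that her single isolate could carry an unrelated mutation. Southern blotting would miss most point changes, and all three experiments would repeat the same error. However, bacterial replication introduces very roughly one error per billion bases per generation. Across 150 kb and a hundred generations, that is of the order of 0.01 mutations. Recombination and recovery in rabbit cells add more, but any change must both dominate the stock and affect spread, while large rearrangements are likely to show on the blot. This is a real minority risk, and it is not the expected outcome.

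The deletion could also disturb UL6, the essential portal gene that overlaps the start of UL7. That would matter if she removed shared coding sequence or the downstream polyadenylation signal, but deleting most of UL7 requires neither, and her construct map will settle it.

She should see similar plaque diameters for mutant and parent, with overlapping distributions and a ratio of means near one. If individual diameters vary by roughly 25%, twenty plaques give a standard error of about 6% per mean, so small differences in either direction between experiments are unremarkable. Should a consistent difference appear, she would need a repaired virus or an independent isolate before attributing it to UL7.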